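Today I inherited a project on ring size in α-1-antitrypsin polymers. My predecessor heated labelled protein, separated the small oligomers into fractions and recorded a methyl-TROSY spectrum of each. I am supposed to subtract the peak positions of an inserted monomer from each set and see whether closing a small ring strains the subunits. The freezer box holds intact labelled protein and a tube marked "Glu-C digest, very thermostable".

That tube would put the same false strain into every subtraction. Cleavage at P5–P4 removes four residues from the inserting strand, displacing methyl signals at the foot of sheet A by up to about 0.3 ppm, however stable the protein is. I will digest the intact stock with chymotrypsin, which cuts P1–P1′, accept heavy losses to covalent complex, and purify the free cleaved monomer. Its spectrum, recorded in the oligomers' buffer and at their temperature, becomes my baseline. Anything appearing only against the old tube I will attribute to strand length.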